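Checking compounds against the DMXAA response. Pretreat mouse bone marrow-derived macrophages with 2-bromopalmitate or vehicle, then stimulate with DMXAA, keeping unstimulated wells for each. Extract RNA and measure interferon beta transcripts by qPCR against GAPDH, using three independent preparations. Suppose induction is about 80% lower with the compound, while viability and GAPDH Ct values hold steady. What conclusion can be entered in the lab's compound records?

Let's draw the chain we are measuring. DMXAA binds mouse STING directly, STING moves to the Golgi and activates TBK1 and IRF3, and interferon beta transcription rises. Mouse macrophages have this whole pathway. Palmitoylation of STING supports its signalling, so a palmitoylation inhibitor has a credible way to lower the response.

First we ask whether sick cells or a shifting reference could produce the number. An 80% reduction is fivefold, or about 2.3 PCR cycles. Normalization would need GAPDH to move by about that much, and it holds steady. Viability is unchanged too, and the unstimulated wells let us see whether a raised baseline is shrinking the fold induction. Cell loss and normalization are therefore poor explanations.

Next we consider how broadly the compound acts. 2-Bromopalmitate inhibits many palmitoyltransferases and affects lipid metabolism, so it might dampen shared signalling machinery or inducible transcription, which a stable GAPDH message would not reveal. Such effects could contribute, and they would matter if we claimed selectivity for STING. But we don't need a general shutdown to explain the result, and even a broadly acting compound would still be inhibiting the DMXAA response, which is what this assay asks. A STING-independent stimulus such as poly(I:C), together with a STING palmitoylation assay, would be the next step if we wanted to assign the mechanism.

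We can enter: "2-Bromopalmitate pretreatment inhibits DMXAA-induced interferon beta mRNA by about 80% relative to vehicle in mouse bone marrow-derived macrophages (three independent preparations), with no detectable change in viability or GAPDH Ct. This is consistent with inhibition of palmitoylation-dependent STING signalling; target and selectivity were not tested." We should record the concentrations and treatment times alongside it.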